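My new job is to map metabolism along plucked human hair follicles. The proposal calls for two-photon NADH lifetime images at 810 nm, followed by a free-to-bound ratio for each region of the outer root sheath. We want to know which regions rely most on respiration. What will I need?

A rushed map could label regions as oxidative because of light from something other than NADH. In neonatal human keratinocyte monolayers, tuning from 725 to 810 nm adds roughly 50% to mean lifetime, with keratin the leading suspect. I can't assume follicles escape this.

I'll image fixed locations at 725, 750, 780, 810 and again 725 nm, beside fibroblasts, keeping buffer, power, pulse width and counts comparable. Then I'll try mapping at one setting within 720–750 nm, below any rise, though it may not improve accuracy. I'll mark the ratios as apparent and require independent metabolic evidence before ranking regions.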